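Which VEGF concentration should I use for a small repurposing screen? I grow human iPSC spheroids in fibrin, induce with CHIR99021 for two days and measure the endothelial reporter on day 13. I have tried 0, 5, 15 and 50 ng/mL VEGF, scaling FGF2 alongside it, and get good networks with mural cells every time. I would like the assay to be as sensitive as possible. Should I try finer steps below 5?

Spend those wells on running every drug in two media instead. Use basal medium for one set, and add 50 ng/mL VEGF with 20 ng/mL FGF2 to the other.

Finer steps are unlikely to help when your zero already works. What the factors mostly alter is the route to a network. Look around day 6 and you should see more outward sprouting with them, and vessels beginning inside the spheroids without them. Check that before scaling up, as it has not been shown across many lines.

Neither medium is the more sensitive one for everything. DAPT can eliminate vessels with supplements while leaving their area normal in basal medium, whereas BMP inhibition can hit basal cultures harder.

Treat from day 2 to day 12, refreshing every three days, and keep both media on the same plate with separate vehicle controls. Try 20 µM DAPT as a pilot control. Set cutoffs from each medium's control scatter, inspect the images for sheets and rounded cells, and follow up anything that scores in either. Confirm medium dependence with an interaction test across separate differentiations.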